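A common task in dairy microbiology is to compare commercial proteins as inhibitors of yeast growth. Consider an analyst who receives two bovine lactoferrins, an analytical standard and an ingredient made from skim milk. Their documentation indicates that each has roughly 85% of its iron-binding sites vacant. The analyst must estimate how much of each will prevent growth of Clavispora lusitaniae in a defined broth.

Equal vacancy does not ensure equal potency. Largely intact lactoferrin may require around sixteen times the dose of a fragment-rich ingredient, even when stripped of iron. The analyst should therefore reveal fragments on an overloaded gel, using about 100 μg per lane, and assay both products untreated, depleted and iron-loaded at remeasured protein concentrations. Contrasting treatments estimates iron's contribution, while contrasting depleted products estimates the source's. Inactivation by iron does not prove that capacity governs potency. The fragment explanation remains provisional, and a controlled digest of the intact protein can test it.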